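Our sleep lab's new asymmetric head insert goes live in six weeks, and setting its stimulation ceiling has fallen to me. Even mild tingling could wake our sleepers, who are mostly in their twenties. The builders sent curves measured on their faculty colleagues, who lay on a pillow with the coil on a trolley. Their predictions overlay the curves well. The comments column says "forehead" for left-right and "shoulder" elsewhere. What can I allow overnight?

That forehead comment decides my priorities. The axis that reaches the face is the one whose threshold grows fastest with age and with distance footward, at about 20 mT/m per centimeter. Faculty on a pillow could therefore tolerate much more than young sleepers tucked fully inside. Neither the predictions nor a good shoulder-axis check would rule that out.

I need fresh left-right thresholds in the magnet from 20–30 people our sleepers' age. Each goes into our RF coil as deep as we ever position anyone, with a localizer to measure glabella offset from isocenter. I'll creep up to first sensation at several rise times, then redo it 2 and 4 cm out, since the slope is known for only one coil.

With nonresponders retained, I'll regress sensation logistically on amplitude, rise time, centered age and offset, and those two covariates' interactions with rise time. Setting the log-odds to zero gives the median amplitude for young people at full depth. Half would feel that, so the overnight ceiling belongs well below it.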